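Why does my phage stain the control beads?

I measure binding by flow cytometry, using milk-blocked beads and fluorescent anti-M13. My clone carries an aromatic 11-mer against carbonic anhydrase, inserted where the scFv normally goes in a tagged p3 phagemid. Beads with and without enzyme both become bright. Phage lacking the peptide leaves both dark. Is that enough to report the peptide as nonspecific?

No. An aromatic peptide and a long tagged linker can be sticky together, which your dark control cannot exclude. Reclone so that just three alanines separate the 11-mer from p3, dropping the tags and any amber codon. Stain both bead types with serial dilutions of each construct, matched for virion count, plus both empty vectors.

If only the control beads go dim, keep the peptide in the shortened construct. If they stay bright, investigate the blocker and bead material. The limited evidence comes from plates, so check before assuming it transfers.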